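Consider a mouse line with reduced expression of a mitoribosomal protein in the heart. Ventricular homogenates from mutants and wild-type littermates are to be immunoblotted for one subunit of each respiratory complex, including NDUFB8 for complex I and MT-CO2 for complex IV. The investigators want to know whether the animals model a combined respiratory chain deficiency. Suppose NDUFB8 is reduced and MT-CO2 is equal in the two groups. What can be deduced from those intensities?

Begin with what produces a band. Within the linear range, a specific signal S is proportional to the amount of that subunit loaded. Dividing by the lane's total protein T corrects for loading, and dividing by the wild-type value on the same blot cancels the antibody's response factor:

R = (S/T in mutant) / (S/T in wild type).

R therefore measures the relative abundance of one polypeptide. Nothing in it measures assembly or catalysis. To infer normal complex IV from an MT-CO2 ratio of one, we must assume that this subunit tracks the working enzyme.

That assumption fails in human skin fibroblasts with partial loss of the mitoribosomal protein MRPL42. There, MT-CO2 looks normal while nuclear-encoded COX4 and complex IV activity are low, so a combined deficiency resembles an isolated complex I defect.

Why would a product of the faulty ribosome look preserved? Abundance depends on degradation as well as synthesis, so residual translation might be enough to sustain a long-lived protein. A saturated or cross-reacting band could also hide a real decrease. Neither is established as the explanation, and the next step does not depend on choosing between them, since under either one the band cannot demonstrate an active complex.

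How often MT-CO2 misleads in heart, and whether COX4 does better there, is not established. The mice therefore need both a second subunit and a direct test of function.

1. Measure complex IV enzyme activity in both groups. This carries the most weight, because it supplies what R lacks.
2. Blot COX4 from the same homogenates, in a separate channel or on a separate membrane from the similarly sized NDUFB8.
3. Confirm linearity and normalize to total protein. COX4 cannot be the denominator when it may itself change.
4. Calculate R for MT-CO2 and COX4. A normal first ratio with a low second one flags a missed loss.

If activity is reduced along with NDUFB8, classify the hearts as having a combined deficiency, whatever MT-CO2 shows.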